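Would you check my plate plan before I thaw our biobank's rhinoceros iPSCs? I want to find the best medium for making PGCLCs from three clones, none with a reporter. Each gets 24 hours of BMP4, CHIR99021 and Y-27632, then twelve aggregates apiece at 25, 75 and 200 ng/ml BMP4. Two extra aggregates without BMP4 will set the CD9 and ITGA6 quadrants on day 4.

Your first 24 hours already contain BMP4 and a WNT agonist. Adding more afterward can inhibit PGCLC formation, so those two extra aggregates might be your most productive, and quadrants based on them could exclude genuine PGCLCs.

Give zero twelve aggregates too. Set quadrants with fluorescence-minus-one controls, running undifferentiated cells for comparison. Choose by double-positive percentage and double-positive cells per aggregate, then stain sorted cells for SOX17 and TFAP2C, since half or more may be other cells. Omission has only preliminary support, so decide separately for each clone.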